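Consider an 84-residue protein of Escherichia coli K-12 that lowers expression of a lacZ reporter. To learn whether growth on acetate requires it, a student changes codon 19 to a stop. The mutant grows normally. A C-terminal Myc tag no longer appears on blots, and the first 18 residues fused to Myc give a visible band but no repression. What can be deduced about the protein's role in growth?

Begin with what the ribosome makes. In the mutant it joins 18 residues and stops before reaching Myc. The blot will therefore be blank whether that peptide works or not.

The fusion adds ten residues to those 18, increasing the length by more than half. Its band proves accumulation. Its inactivity has two possible causes: either the peptide is inactive, or the tag disables it. Both observations are thus compatible with a fully active mutant, and distinguishing the causes requires comparing the bare peptide with no peptide.

To obtain that baseline, list all possible products, including those from downstream in-frame starts. Eliminate them with a stop at codon 2 if no downstream start functions, by removing every in-frame start, or with a deletion that spares overlapping genes. Keep transcripts as similar as possible so that RNA differences do not masquerade as peptide activity.

Now measure normalized reporter signals in parallel for this null (N), wild type (W), the exact untagged mutant (M) and an empty control. The whole protein lowers the signal by N − W. Whatever the mutant makes lowers it by N − M. Their ratio gives the share of repression that survives:

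Retained activity = (N − M)/(N − W).

If repression is lost, M approaches N and the ratio approaches zero. If it survives fully, M is at or below W and the ratio is at least one.

It also follows that a fusion is informative only when it matches its otherwise identical untagged counterpart. Another tag, at either end, reintroduces the same ambiguity.

Finally, grow the null on acetate. Normal growth makes the protein dispensable under those conditions. A defect confined to the null calls for a rescue test with the untagged fragment. Until then, the requirement is unresolved. This reasoning shows that the error is possible, but the sparse evidence does not establish its frequency.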